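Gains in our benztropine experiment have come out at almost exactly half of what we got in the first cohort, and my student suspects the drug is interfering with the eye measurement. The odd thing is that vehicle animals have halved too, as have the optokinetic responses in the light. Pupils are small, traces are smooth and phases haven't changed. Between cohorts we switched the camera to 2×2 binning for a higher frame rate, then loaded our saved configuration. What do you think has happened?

Your saved configuration almost certainly restored the calibration for unbinned pixels. With 2×2 binning, each pixel covers twice the distance, so the same eye rotation moves the pupil half as many pixels and the old calibration reports half the angle. That halves every gain while leaving phase alone. Benztropine cannot explain the vehicle animals, and small pupils with smooth traces argue against a tracking problem.

Here is how I would confirm it and recover the data.

1. Compare the configuration files and raw frames from both cohorts. If the eye is now half as many pixels wide but the scale factor, or the pupil rotation radius in pixels, is unchanged, you have your answer.

2. Check against a known movement. Rotate an artificial eye by 10 degrees, or swing the camera through a known angle if that is how you calibrate. A reading of about 5 degrees with the saved configuration, and 10 with binning off, settles it.

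3. Recalibrate in binned mode and save the configuration under a new name. Review other settings expressed in pixels, including pupil size limits and any correction for pupil diameter.

4. Reprocess the second cohort from the raw coordinates or video. For a linear calibration, double the degrees per pixel. If the software uses a rotation radius in pixels, halve that and recompute the angles. Simply doubling the gains is a close approximation for small movements, but rerunning is better because saccade detection thresholds were also applied to halved velocities.

If the spatial calibration proves correct, check that the analysis uses the new frame rate. Assuming the old interval after doubling the rate would halve velocities too, although it would normally also upset the apparent stimulus frequency and phase.

You should not need to repeat the experiment. Take the correction from the calibration check, not from matching the first cohort, and document it. Your drug to vehicle ratios within this cohort should barely change.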